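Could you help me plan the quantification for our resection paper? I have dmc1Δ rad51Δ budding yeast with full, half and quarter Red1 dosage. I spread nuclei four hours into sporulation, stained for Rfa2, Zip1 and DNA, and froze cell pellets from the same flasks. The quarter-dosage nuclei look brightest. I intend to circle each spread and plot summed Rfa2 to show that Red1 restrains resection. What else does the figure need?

That sum will probably exaggerate your effect. RPA forms large clumps in DAPI-poor regions, increasingly so as Red1 falls. They also occur in rad50S cells, which cannot resect their breaks, so they do not report resection.

1. Stain rad50S versions of all three Red1 genotypes alongside your strains. Use Zip1-positive nuclei with unseparated spindle poles, since quarter-dosage cells escape arrest.
2. Mask chromatin, leaving DAPI-poor holes open. Define clumps by large area and weak DAPI in rad50S, then apply those cutoffs blind.
3. Report clump frequency in at least 100 nuclei per strain.
4. Keeping clump-bearing nuclei, sum Rfa2 on chromatin outside clumps. Subtract retained area times background per pixel.
5. Interpret this signal only if rad50S approaches baseline and the differences survive modest cutoff changes. The masking is not a validated resection assay.

Rest your claim on a hotspot Southern blot from those pellets. Long tracts destroy restriction sites, so quantify bands above the parental fragment as a fraction of lane signal, minus the time-zero fraction. Measure break levels separately.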